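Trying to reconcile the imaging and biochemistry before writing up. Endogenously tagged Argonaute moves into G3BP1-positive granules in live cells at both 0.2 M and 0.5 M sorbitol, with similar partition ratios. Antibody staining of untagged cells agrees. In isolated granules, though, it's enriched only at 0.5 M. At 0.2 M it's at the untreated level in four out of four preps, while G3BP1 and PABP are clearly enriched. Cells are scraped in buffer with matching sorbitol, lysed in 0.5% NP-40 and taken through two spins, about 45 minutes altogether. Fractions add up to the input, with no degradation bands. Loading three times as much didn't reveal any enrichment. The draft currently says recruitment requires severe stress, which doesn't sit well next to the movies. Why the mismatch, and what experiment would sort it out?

My best bet is that Argonaute is recruited at both doses, but washes out of the 0.2 M granules during isolation. Partition ratios tell you how much is there at steady state, whereas the prep tells you what stays bound through 45 minutes of dilution in detergent. Matching the sorbitol doesn't prevent that, because once the membrane is gone it no longer maintains the crowding caused by cell shrinkage. G3BP1 and PABP can persist in cores while a loosely held protein leaves, and at 0.5 M Argonaute may be more stably bound.

I'd test this by crosslinking before lysis. Take untreated, 0.2 M and 0.5 M cells, each with and without 0.1 to 0.3% formaldehyde for 10 minutes in their treatment medium. Quench with 125 mM glycine, run the usual prep, and heat at 95°C for 20 minutes in sample buffer before blotting. Enrichment at 0.2 M over the crosslinked untreated control would support loss during isolation. Include GAPDH to catch nonspecific trapping, and check the first pellet, as overfixing sends granules there.

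For a quicker look, add your lysis buffer to the tagged cells on the microscope and follow both channels. Argonaute should leave the G3BP1 foci at 0.2 M and linger at 0.5 M. If it stays at both doses, the less likely explanation is that the Argonaute-rich granules at 0.2 M partition differently in the spins, so image each fraction. If crosslinking proves messy, use FRAP to compare exchange in intact cells, or stop the prep at 5, 15 and 45 minutes with one short spin.

Either way, drop the claim that recruitment requires severe stress, since both live imaging and staining of untagged cells contradict it. For now you could write, "Argonaute is recruited to stress granules at both sorbitol concentrations, but is enriched in isolated granules only after 0.5 M treatment."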